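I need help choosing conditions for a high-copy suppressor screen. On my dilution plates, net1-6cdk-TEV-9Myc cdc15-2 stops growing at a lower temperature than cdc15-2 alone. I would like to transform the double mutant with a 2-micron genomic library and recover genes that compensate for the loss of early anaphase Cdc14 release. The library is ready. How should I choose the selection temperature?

Hold the library until you know that the substitutions cause the defect you want to rescue. The Myc-tagged allele reportedly worsens cdc15-2, but untagged net1-6cdk suppresses it. Your screen could therefore return genes that compensate for a tagged protein. A tagged wild-type control cannot settle this, because the defect may require both tag and mutation.

1. Amplify the substituted region without the tag, and transfer it scarlessly to NET1 in your wild type by replacing a counterselectable cassette.
2. Sequence the whole gene, confirming all six sites and the native stop codon. Check that Cdc14 stays nucleolar in early anaphase.
3. Cross to cdc15-2 and germinate at 23°C.
4. Spot tenfold dilutions of several doubles beside single-mutant siblings, below and above the cdc15-2 growth limit.

Evidence for the reversal is thin, so include wild-type and mutant NET1, each with and without the tag. If the untagged allele enhances, select where that double fails and cdc15-2 grows. If it suppresses, there is no added defect to rescue, and the screen needs a new premise.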